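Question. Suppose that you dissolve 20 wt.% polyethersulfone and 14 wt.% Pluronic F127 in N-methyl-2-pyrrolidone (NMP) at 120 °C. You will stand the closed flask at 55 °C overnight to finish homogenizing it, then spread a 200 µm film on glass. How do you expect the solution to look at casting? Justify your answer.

Model answer. The procedure assumes that warmth favours mixing. Some polymer mixtures instead separate as they get hotter, and if their boundary lies below room temperature, every warm hold leaves them on the wrong side of it.

Here a concentrated sulfone polymer shares its solvent with plenty of additive, as in a related mixture that behaves this way. I would therefore suspect a cloudy or layered solution, which could get a usable recipe rejected. Only a test can settle it for polyethersulfone.

The established case is 20 wt.% polyphenylsulfone in NMP with 10–15 wt.% F127. It is two-phase from 20 °C to about 200 °C, near the solvent's boiling point. Chilling to about −16 °C and returning to room temperature leaves it clear and castable, because separation is slow to restart.

I would finish all heating, then compare sealed aliquots kept at 55 °C, kept at room temperature, and chilled overnight at −16 °C before an unheated return. If only the last clears, I would treat the batch likewise and cast promptly at 20–25 °C.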